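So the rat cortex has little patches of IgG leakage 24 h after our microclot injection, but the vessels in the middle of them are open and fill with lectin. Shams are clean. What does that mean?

Most likely, clots lodged there, injured the barrier, and then lysed or moved on. Rats can clear small fibrin clots within a day, and IgG lingers in tissue, so a patch can outlast the blockage. Clean shams argue against the surgery being responsible.

Provided the lectin was given intravascularly, those vessels were open at harvest. A clot could still sit upstream or outside the section, so follow a few patches through adjacent sections with a fibrin(ogen) stain.

To confirm transient occlusion, harvest a few rats at 15 minutes and 1 to 3 h, looking for plugged vessels that disappear later. To learn whether the barrier is still leaking at 24 h, give a fixable fluorescent dextran intravenously 30 minutes before perfusion. Adding NeuN and Iba1 will show whether the patches also contain neuronal loss or inflammation.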